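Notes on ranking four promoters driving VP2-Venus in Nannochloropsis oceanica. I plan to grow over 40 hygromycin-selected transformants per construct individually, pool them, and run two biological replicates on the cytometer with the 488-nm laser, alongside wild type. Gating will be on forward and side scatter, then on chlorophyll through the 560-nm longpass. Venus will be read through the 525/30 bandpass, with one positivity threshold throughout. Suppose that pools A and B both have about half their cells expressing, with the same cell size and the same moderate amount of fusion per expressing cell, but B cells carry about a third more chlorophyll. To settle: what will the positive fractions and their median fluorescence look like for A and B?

The question is whether extra pigment can change the green signal from a fixed amount of Venus. The most obvious route is added background. Chlorophyll a, however, emits near 680 nm and beyond, while the 525/30 filter passes about 510 to 540 nm, so direct spillover is negligible. Green autofluorescence comes mainly from other compounds, such as flavins, and need not track chlorophyll. Even if it rose by a third, a background making up roughly a tenth of a moderate Venus signal would raise the total by only about 3%. This would change the positive fraction appreciably only if many cells sat right at the threshold.

Pigment could also remove signal by absorbing excitation or emitted light. Chlorophyll a absorbs weakly at both wavelengths, although the accompanying carotenoids absorb well at 488 nm. The cytometer measures cells individually, so the absorbing path is only part of a cell about 2 to 4 µm across. If pigment removed roughly 10 to 20% of the Venus signal in A, a third more would make B about 3 to 7% dimmer. That could affect a near tie between promoters, but would not push moderately expressing cells below a sensible threshold, and it opposes any increase in background.

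The remaining concern is gating. B will be brighter through the 560-nm longpass, by up to roughly a third, but this is only about 0.12 of a decade on a logarithmic axis. A gate enclosing the normal pigmented population should retain both pools, which are also matched in size.

A and B should therefore both read about 50% positive, with nearly the same median Venus fluorescence among positive cells, probably within several percent. The visible difference will be in the chlorophyll channel, and the single Venus threshold is appropriate as planned.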